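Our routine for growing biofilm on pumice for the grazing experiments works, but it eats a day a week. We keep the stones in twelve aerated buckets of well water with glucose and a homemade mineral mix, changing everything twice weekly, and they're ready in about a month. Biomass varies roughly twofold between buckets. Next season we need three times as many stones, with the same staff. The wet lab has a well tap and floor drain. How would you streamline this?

I would replace the buckets with one or two shallow flow-through troughs, fed from the well tap and overflowing to the drain. That eliminates water changes, and shared water should reduce the variation. Continuous flow may also supply enough minerals to make your homemade mix unnecessary.

1. Put the stones in single layers in mesh baskets, with lids if they float. Fit a standpipe and a second overflow, and leave an air gap below the tap.
2. Start at about two to four trough volumes daily, using a pressure regulator and dripper or needle valve. Add an aquarium circulation pump and air stones, since well water can be low in oxygen and mixing prevents an inlet gradient. If it is rich in iron, aerate and settle it first.
3. Dose glucose with a small peristaltic pump. Begin with your present weekly amount per stone, spread continuously. Use an autoclaved or refrigerated concentrate, replaced weekly, and drip it in above the surface to prevent growth back up the line. Cut the dose if the water clouds.
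4. Seed each batch with about one mature stone in ten, leaving the tap and dosing off for the first day.
5. Start baskets weekly to match demand, rotate their positions, and allocate stones from every basket across your grazing treatments.

Before next season, run two small troughs, with and without minerals, beside a few buckets for a month. Compare ash-free dry mass and check that the grazers feed equally well, because flow can change the biofilm's composition and nutritional quality. If minerals matter, dose them from a separate stock, or try a commercial soluble fertiliser. Watch the temperature too, as cold well water may call for a heater or slower flow.

Routine work should fall to an hour or two weekly. If you cannot leave water running, use one large recirculating tank with a drain valve and refill hose, which still makes each change a single job.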